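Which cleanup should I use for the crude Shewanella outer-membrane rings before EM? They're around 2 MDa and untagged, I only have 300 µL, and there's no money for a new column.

I'd use a sucrose gradient, which costs almost nothing and suits both your volume and a 2 MDa particle. Spin the sample at 15,000 g for ten minutes, save 20 µL, and layer the rest on a 5 mL 10 to 40% gradient in your current buffer, with detergent throughout. You can pour four equal steps and let them diffuse overnight in the cold.

Start with about 150,000 g for four hours at 4 °C in an SW 55 or similar rotor. Take 250 µL fractions from the top and rinse the tube bottom in case the rings ran further than expected. Find them by silver-stained gel, remembering that stable rings may stay in the well. Sucrose spoils staining, so dialyse the best fractions or, for negative stain, wash the grid on three or four drops of sucrose-free buffer.

If you can borrow a Superose 6 10/300, that is quicker and needs no sucrose removal, though it dilutes the sample severalfold. Superdex 200 would put the rings in the void with the aggregates. Without an ultracentrifuge or column, a few washes in a 100 kDa concentrator will remove small proteins, but expect some losses and a build-up of detergent.

Make a grid of the saved crude sample as well, so you can tell whether any damage arose during cleanup. If abundant OmpA-like proteins follow the rings, they may be riding on peptidoglycan fragments. Test an aliquot with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C, then pellet the rings and see whether those bands stay in the supernatant.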